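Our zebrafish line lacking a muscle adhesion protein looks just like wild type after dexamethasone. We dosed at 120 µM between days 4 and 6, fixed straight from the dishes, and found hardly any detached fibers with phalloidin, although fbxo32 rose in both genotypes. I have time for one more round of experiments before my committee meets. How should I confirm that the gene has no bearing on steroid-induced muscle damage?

Give the muscle a chance to fail before accepting that conclusion. Undisturbed larvae swim little, which may let fragile fibers look as sound as healthy ones.

Keep your dosing schedule, but finish by holding the larvae, fully awake, in medium measured at 39 °C for one hour. This encourages swimming and can bring out hidden genotype differences. Tally any deaths, anesthetize with 0.2 mg/mL tricaine, and fix at once in 4% paraformaldehyde for 18 hours or longer at 4 °C.

The method has only slim support, so try spare wild types first. Dosed fish should lose a few fibers while vehicle fish remain almost undamaged. Deaths call for shorter heating.

For the main comparison, include vehicle and 28.5 °C controls for each genotype, with 20 or more larvae per group over three independent runs. Score blind and compare severity classes. Make sure the mutants swim as actively as wild types, and inspect their heated vehicle group for weakness unrelated to the drug. Tell your committee that the assay measures how readily fibers detach under heat.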